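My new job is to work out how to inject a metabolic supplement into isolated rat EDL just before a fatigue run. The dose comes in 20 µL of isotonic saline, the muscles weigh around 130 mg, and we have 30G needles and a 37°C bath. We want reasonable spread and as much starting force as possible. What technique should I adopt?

Swelling is the first worry, but 20 µL of saline in an EDL this size carries no detectable force penalty.

What I should count is the travel needed to spread it. Every extra stretch of track through a bundle crosses more of its members, and a member nicked once is probably lost along its full length. Since EDL fibers are oblique and fairly short, threading the muscle from end to end would hit many. I could buy even coverage at the price of the force we need.

Two lengthwise 30G passes, even empty, cost about 30% of maximal specific force. So I'll keep the volume and pilot one pass, and two shorter passes, against two full-length ones, checking spread with dye in spare muscles. Less travel should help, though that needs testing.

Each pattern gets needle-only and saline muscles, with time-matched untreated controls. I'll judge them at 100–200 Hz because twitches can hide the damage. Then I'll fix the best pattern and express fatigue against a baseline taken after injection.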